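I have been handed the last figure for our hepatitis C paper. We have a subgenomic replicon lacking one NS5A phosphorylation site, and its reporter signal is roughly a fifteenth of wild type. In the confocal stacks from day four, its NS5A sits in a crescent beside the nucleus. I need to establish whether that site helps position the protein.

The usual move is plasmid expression, to remove replication differences, but some NS5A mutants cluster from plasmids and look normal in replicons. Either outcome would need checking in replicating cells.

So I will image our mutant and wild type beside two similarly weakened domain II replicons. Their viral protein must match our mutant's, as must their day-four to four-hour luciferase ratio, normalized to wild type. If they stay dispersed, poor replication alone cannot explain our crescent. If they form crescents, specificity remains unproven. Other labs' findings are mixed, so I will check with independent repeats.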